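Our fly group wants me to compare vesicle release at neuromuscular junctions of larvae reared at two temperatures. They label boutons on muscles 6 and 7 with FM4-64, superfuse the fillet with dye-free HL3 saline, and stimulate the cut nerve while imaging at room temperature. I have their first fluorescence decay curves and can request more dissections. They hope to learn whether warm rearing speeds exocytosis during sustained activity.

I first need to know whether a fused vesicle actually loses its label. FM4-64 detaches slowly, and superfusion clears only free dye, so retrieved membrane may stay fluorescent. That would understate release, and a difference in retrieval could masquerade as a difference in fusion.

I will request fillets washed in roughly 1 mM Advasep-7, with this scavenger and a suitable glutamate receptor blocker still flowing during baseline and all nerve stimulation. Its presence during the train is what counts. After confirming a stable baseline, we will record the train, exhaust the releasable dye, subtract the residue and normalize. I will divide each window's loss rate by its opening fluorescence, fitting an exponential only if that ratio stays level.

This approach comes from hippocampal cultures, and reports from other labs are inconsistent, so I cannot assume it transfers to flies. Both rearing groups need FM4-64 without scavenger, FM4-64 with it, and rapidly dissociating FM2-10 with it. If FM2-10 remains fastest, I will improve clearance before comparing the groups. The existing curves will stay separate.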